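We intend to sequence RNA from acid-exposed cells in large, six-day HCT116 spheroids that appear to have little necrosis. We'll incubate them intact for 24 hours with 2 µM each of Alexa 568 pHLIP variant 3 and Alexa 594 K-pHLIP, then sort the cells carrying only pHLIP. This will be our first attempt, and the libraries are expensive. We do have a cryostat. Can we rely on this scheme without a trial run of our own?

No, look at sections first. The scheme is workable, but necrosis can interfere with labeling, and a sorter cannot tell you where in the spheroid a cell came from.

Give separate spheroids each peptide at your planned dose and time, with a fixable dead-cell stain. Wash, fix, and image 5 µm equatorial cryosections at constant settings. With pHLIP, expect a moderate rim, a dip at 50-100 µm, and a much brighter core. The non-inserting K-pHLIP should label just the rim, where binding is nonspecific.

If signal follows dead cells, use younger spheroids. If both peptides mark the core, measure pH independently, and if the core is dim, adjust size and incubation time.

When you see a viable core labeled by pHLIP alone, go ahead with dual labeling. Dissociate with Accutase and compensate for spectral overlap. Leave out the double-positive cells, which would bring rim RNA into your sample, and sequence the pHLIP-positive, K-pHLIP-negative fraction against the pHLIP-negative cells.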